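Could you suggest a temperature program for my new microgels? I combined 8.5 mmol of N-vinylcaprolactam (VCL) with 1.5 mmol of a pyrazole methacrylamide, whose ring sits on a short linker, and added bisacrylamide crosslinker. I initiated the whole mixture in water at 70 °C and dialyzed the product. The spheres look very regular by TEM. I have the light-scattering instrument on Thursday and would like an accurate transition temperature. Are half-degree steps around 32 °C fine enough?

Measure just 20 and 50 °C first, because you may have no transition to resolve. Your comonomer reacts faster than VCL and has hydrophobic rings close to the backbone. In a 15 mol% batch, that combination can yield regular spheres with practically no VCL.

Before Thursday, dry an aliquot and weigh it into deuterated chloroform with a known amount of benzyl benzoate. Record proton NMR and choose an unobstructed pyrazole peak above 6 ppm. With integrals I and proton counts H, calculate comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard). Ignoring crosslinker, VCL moles are v = (m − nM)/139.2, where m is sample mass in grams and M is comonomer molar mass. Compare n/(n + v) with your intended 0.15.

If VCL is present and the particles shrink reversibly, run your ramp. If its signals are absent and size is constant, switch to a long-spacer methacrylate. Should the short linker be essential, use less comonomer or hold it back until about three minutes after initiation. Expect some remaining enrichment, and repeat both NMR and TEM.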